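Dear student,

Seeing malaria parasites release male gametes in glucose-free medium, you might decide that they need no glucose. They do need it, and the customary serum supplement brings in plenty. The requirement appears when serum is cut to about 0.1%. Any necessity can look dispensable while it is arriving by another route.

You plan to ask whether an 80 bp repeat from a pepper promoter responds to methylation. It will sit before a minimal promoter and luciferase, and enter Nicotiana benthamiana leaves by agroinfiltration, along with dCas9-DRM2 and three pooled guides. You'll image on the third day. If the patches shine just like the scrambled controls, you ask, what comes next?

Notice that you, too, are treating "I didn't add it" as "it isn't there". When both arms get enough from elsewhere, they behave alike. Methylation is your glucose, and the leaf is probably a supplier, as the serum is. That explanation rests on little evidence, and weak DRM2 could give the same picture, but either way you might abandon a repeat that really does respond.

You can't dilute a leaf as you can serum, so strip the mark locally. Demethylation can bring out a dependence even after a methyltransferase has shown nothing. Use dCas9 fused to the human TET1 catalytic domain, with dead TET1 and plain dCas9 as binding controls. Unpool your guides and make sure one is central, as editing seems to have a short reach. Compare each with the scrambled guide on the same leaf. Dimming with active TET1 alone would mean that methylation supports activity. Then bisulfite sequence the reporter, and if the controls are already heavily methylated, do your addition experiment with dCas9-MQ1(Q147L) in budding yeast, which contributes no methylation.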